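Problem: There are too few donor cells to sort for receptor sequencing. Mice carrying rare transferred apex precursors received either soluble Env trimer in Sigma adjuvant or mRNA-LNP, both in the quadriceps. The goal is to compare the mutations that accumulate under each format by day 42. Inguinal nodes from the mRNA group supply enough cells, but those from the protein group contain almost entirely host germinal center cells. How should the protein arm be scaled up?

The usual fix is to pool more mice, but that assumes the precursors were primed. This kind of formulation may recruit almost none from muscle while working at the same dose intraperitoneally. Host germinal centers can form without an intact apex.

1. Restart the protein arm intraperitoneally, 24 hours after transfer. Each mouse receives 10 μg of trimer in 100 μL of PBS, mixed with 100 μL of Sigma adjuvant for at least 25 minutes.
2. Retain a small intramuscular protein group as a route control. The effect is documented for just one trimer and adjuvant, so verify it with yours.
3. Examine some spleens on day 8, using antigen and epitope-knockout probes to establish specific donor recruitment.
4. If recruitment is absent, test epitope-specific serum IgG and intraperitoneally immunized controls carrying about 100 precursors per million B cells.
5. Once priming is confirmed, sort splenic donor germinal center cells on day 42. Near one precursor per million, the response may fade before then.

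Attribute mutation differences to the complete regimens, since route, tissue, effective dose, and membrane anchoring all differ.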